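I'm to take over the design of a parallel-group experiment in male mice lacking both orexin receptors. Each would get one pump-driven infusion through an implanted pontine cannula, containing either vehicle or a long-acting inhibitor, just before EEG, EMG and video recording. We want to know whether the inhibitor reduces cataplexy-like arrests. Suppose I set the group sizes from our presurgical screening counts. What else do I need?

I need to know what my vehicle group will actually do. A pontine implant plus vehicle can almost erase arrests, unlike intraperitoneal saline, and using separate groups doesn't avoid that. Whatever the cause, I could end up comparing two columns of zeros.

I'll first follow four to six reliably affected mice through recordings before surgery, after recovery and after pumped vehicle, ideally two of each. Their vehicle counts will determine the group sizes. If those counts stay close to zero, I'll test the inhibitor by a different route.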